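When does an experiment measure the menu instead of the treatment? Mouse pups separated from their mothers and weaned early are light and high in stress hormone on recovery gel, yet nearly normal on moistened chow. The gel, low in protein and lacking vitamins, may be responsible. Whatever we test can take the blame for an incomplete diet.

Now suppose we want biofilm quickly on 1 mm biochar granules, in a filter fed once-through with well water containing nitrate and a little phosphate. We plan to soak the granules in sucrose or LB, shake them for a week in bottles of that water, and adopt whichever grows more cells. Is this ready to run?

Think of sugar in a bottle as the gel, and LB, which contains nitrogen and phosphorus, as the chow. Sucrose will probably look feeble once the bottle's minerals are spent. But our filter keeps receiving more, so we needn't switch to chow.

What counts is the total delivered. On activated carbon under flow, sucrose stays adsorbed and can yield several times more biofilm than LB, peaking briefly near day eight. For biochar that is only a suspicion, so change the trial. Offer 24 mg sucrose per dry gram and confirm that it stays bound. Check that concentration times volume passed approaches 1.2 mg nitrogen and 0.26 mg phosphorus per gram. Then compare both preloads in small flowing columns, sampling around day eight.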